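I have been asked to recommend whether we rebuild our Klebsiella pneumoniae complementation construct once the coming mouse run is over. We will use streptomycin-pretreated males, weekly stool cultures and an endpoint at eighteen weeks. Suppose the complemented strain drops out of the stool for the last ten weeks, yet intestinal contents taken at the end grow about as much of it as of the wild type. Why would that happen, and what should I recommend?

That pattern is real in derivatives of one K. pneumoniae strain in these mice. Carriage can outlast detectable shedding by two to three months, and a complemented mutant can look like the wild type in the proximal intestine and colon, at around 10 to 100 times the nominal stool detection limit.

Nobody knows why. I can imagine local reservoirs, shedding in bursts, or pellets too small to catch a steady trickle, but none has been tested. Finding bacteria inside would not choose among them.

Fortunately my recommendation doesn't depend on the reason. The mistake would be to discard a construct on stool results when it rescues internally. I need every mouse kept to week eighteen, especially the stool-negative ones. I'll dilute and plate proximal intestine, ileum, cecum and colon contents individually on our stool selection agar, recording loads, detection limits and the proportion positive at each site. Shedding duration gets a separate column.

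If the complemented strain restores the mutant's gut loads to near wild type, I'll recommend keeping the construct and describe its rescue of shedding as partial.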